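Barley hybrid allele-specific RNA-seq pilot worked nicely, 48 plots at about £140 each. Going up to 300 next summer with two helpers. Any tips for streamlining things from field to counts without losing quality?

Move to 96-well format from the field onwards, with barcoded, bead-loaded tubes, magnetic bead extraction and one blank per plate. Rehearse with both helpers first.

Sample the same leaf at the same growth stage within a two-hour window, freezing immediately. Have one person cut, one freeze and one scan and log times. Take complete blocks over several similar mornings, randomising genotypes across collection order and plates, since allelic ratios can shift with time and weather. Alleles can respond differently to changing light and temperature even within that window, so include block and collection time in your model too.

Libraries are probably your best saving, so get bulk quotes and trial half-volume reactions on pilot RNA. Keep the pilot's depth and use unique dual indexes. Be wary of switching to 3' libraries, which miss many informative SNPs.

Freeze the pipeline, include a genotype check, and sequence one plate before committing the rest.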